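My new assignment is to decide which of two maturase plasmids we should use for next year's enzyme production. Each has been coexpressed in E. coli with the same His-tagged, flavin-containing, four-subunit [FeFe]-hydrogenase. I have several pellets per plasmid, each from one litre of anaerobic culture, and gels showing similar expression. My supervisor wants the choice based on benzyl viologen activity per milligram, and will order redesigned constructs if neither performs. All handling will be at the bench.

Activity can only tell me about maturation if the enzyme survives extraction. Detergent cocktails can remove well over nine tenths of the activity of such a complex while leaving protein to purify. I could end up rejecting two good plasmids. I will therefore sonicate in a protective buffer, with simple gas precautions that can be enough without a glovebox.

1. I will saturate every buffer with nitrogen and flush pellets, suspensions and extracts with argon.
2. Each pellet gets 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I.
3. I will use 20% amplitude, alternating 5-second pulses and rests, with the tip submerged under argon and ice water holding the sample below 10 °C. Three to five minutes of pulses is an untested guess at this volume, so I will find where protein release plateaus and use that time throughout.
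4. I will spin sealed tubes at 20,000 × g for 20 minutes at 4 °C, then promptly load nickel resin equilibrated in the same buffer minus FMN.
5. For extracts and eluates, I will follow benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen control, starting with 20 µg for purified enzyme. Hydrogen evolution from reduced methyl viologen will be my confirmation, although neither dye proves function with physiological partners.

Before ranking anything, I should check resin compatibility and process a spare pellet with and without fresh dithionite. Certain other [FeFe]-hydrogenases reportedly lose activity faster when it is absent.

The case for sonication rests on one enzyme, and the buffer may account for the benefit, so I must adopt both. Should anyone want detergent for speed, I will first split a pellet and compare methods with identical additives. Only with extraction settled will I choose a plasmid or recommend redesign.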